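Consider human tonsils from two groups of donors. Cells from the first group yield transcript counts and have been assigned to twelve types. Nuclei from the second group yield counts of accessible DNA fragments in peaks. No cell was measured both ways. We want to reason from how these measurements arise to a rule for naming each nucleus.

Learn the shared space without labels, for example with GLUE, and then name each nucleus by its 30 nearest RNA neighbors.

To see why, suppose a cell's hidden state z generates either transcript counts x or peak counts a. Encoders estimate that state as f(x) and g(a). The integration loss L₀, aided by prior peak–gene links, encourages similar states to coincide. If they do, nearby cells tend to share a type, which gives

predicted type(a) = most common label among the 30 points f(x) closest to g(a).

Now attach a linear classifier h for RNA labels y:

L = L₀ + λ × cross-entropy(h(f(x)), y).

The new term contains no g(a). It can therefore fall while the correspondence that the vote requires stays unchanged or deteriorates. In practice, transfer usually does not improve, and GLUE tends to suffer even on shared types. Weakened alignment is a plausible cause, but it has not been established.

Hence λ = 0 is the default. Raising it for a particular method requires better mean per-type recall on independently labeled ATAC cells, from donors unused in tuning, by more than rerun variation with matched seeds and readout.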